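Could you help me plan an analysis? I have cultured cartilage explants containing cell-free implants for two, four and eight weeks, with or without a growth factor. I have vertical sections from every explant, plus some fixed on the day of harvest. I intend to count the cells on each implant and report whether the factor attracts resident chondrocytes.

Score the cartilage alongside every implant count. Cultured surfaces erode and apparently release chondrocytes, so deteriorating controls can outscore a protective treatment.

Using your harvest-day sections as the baseline, grade each articular surface blind: 0 for smooth, 1 for lamina splendens lost, 2 for moderate erosion, and 3 for complete surface loss. Compare counts overall, then at similar grades and times. Extra cells without extra erosion better support recruitment, while fewer cells with smoother cartilage suggest protection.

This matching is unvalidated and laboratories report mixed results, so plot counts against grades across several animals yourself.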